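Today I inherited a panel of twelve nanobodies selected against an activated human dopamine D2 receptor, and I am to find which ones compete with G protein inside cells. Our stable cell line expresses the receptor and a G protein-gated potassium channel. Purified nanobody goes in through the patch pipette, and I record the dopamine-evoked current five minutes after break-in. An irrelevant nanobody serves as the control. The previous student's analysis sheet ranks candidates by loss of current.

I need to decide whether a smaller response is the right thing to look for. It can be the wrong criterion when an active-state binder is coexpressed for hours with a receptor that traffics poorly, as often happens in yeast. The binder may then chaperone enough additional receptor to the surface that total signaling rises despite competition with G protein.

Here the nanobody enters through the pipette just five minutes before the measurement. The cells made and delivered their receptors without it, and that interval is too short for chaperoning to build up a substantially larger surface pool. Competition should show up as less current, so I will keep the existing ranking.

I will interleave candidate and control recordings at the same nanobody concentration and time after break-in, with comparable access resistance. For each cell, I will subtract the baseline current and divide by capacitance, then express each candidate's mean relative to the control. The strongest inhibitors will go on to an unrelated receptor for specificity and an agonist-affinity assay for conformational preference.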